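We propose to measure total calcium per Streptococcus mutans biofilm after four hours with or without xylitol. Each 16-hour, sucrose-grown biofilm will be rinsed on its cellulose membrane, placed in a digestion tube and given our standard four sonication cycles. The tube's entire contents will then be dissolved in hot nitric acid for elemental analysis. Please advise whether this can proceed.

I paused over the use of one standard dispersal routine for stressed and unstressed material. Xylitol can make these biofilms withstand sonication within four hours, apparently through a lectin that ties cells to their matrix, so your treated tubes may well contain large aggregates. In a colony count, each would pass for one cell, and you would have to calibrate sonication on the toughest treated group.

That error, however, requires a step that counts objects or selects among them. You have neither. Everything in the tube is dissolved, the result is expressed per biofilm, and a clump contributes the same calcium as its separated parts would. Proceed with four cycles as written.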